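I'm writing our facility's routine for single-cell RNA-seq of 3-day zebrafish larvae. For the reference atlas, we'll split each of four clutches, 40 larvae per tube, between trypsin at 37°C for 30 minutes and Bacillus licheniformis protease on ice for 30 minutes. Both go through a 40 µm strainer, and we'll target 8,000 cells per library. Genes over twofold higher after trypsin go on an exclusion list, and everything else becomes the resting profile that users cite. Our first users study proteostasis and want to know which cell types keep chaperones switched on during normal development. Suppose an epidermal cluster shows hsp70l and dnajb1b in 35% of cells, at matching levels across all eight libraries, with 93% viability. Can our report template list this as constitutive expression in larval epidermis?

The case for calling this constitutive is that warm digestion induces stress genes, cold digestion suppresses new transcription, and the two agree. Some alternatives are indeed unlikely. Four concordant clutches argue against one unhealthy batch, and 93% viability argues against widespread cell death, although living cells are precisely the ones that mount a stress response. Ambient RNA would tend to appear across clusters instead of marking one.

The comparison, however, detects only what differs between the two digestions. Anything induced before the split, or by handling common to both arms, passes the twofold filter untouched. Collection, anesthesia, crowding in tubes and any warm waiting period are candidates, and the epidermis is directly exposed to them. Ice would preserve transcripts already made. Eight matching libraries could therefore reflect either normal expression or a reproducible response to the routine.

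The identity of the genes makes that ambiguity serious. Both hsp70l and dnajb1b are strongly inducible heat shock targets, and hsp70l is normally low in most unstressed larval tissues. Moreover, 37°C is a heat shock for fish typically reared near 28.5°C, so trypsin would be expected to raise them. The absence of any increase could mean that the response was already triggered, or that these cells respond poorly during digestion. Neither possibility establishes the resting level. Real epidermal expression remains possible, but a handling artifact would hand proteostasis users a false answer to their central question.

It is clear that these data alone cannot support the constitutive label, although the source of the signal remains uncertain. The template should say "detected after both dissociation methods, resting expression unverified." That entry should be upgraded only if in situ hybridization shows both transcripts in the epidermis of intact siblings fixed straight from the rearing dish, with heat-shocked siblings as the positive control.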